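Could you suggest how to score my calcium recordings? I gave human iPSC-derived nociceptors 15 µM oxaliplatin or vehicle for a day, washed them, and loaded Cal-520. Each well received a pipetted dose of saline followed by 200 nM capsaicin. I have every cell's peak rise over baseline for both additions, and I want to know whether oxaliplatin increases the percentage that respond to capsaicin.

Oxaliplatin can make neurons respond to pipetting itself. Those real signals inflate a saline-derived cutoff, which can hide or even reverse sensitization, so limit how high the cutoff can go.

Before comparing groups, pool the vehicle wells' saline responses and fix one ceiling, C, above their noise but below clear capsaicin peaks. In each well, count capsaicin rises exceeding min(saline mean + 3 SD, C). Separately, report the percentage of saline rises above C as mechanical sensitivity. Those cells can inflate the capsaicin count, so repeat the comparison without them too.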